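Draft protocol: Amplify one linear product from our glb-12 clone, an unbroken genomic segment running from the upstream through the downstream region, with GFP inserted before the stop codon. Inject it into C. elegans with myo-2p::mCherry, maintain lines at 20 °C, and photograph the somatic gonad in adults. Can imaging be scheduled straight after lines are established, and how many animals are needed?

Comments: Any schedule built on borrowed regulatory DNA invites the question of what was left behind, because replacing a gene's body can discard tissue-specific elements. With glb-12, flanks without native introns give no usable somatic gonad expression, probably through loss of enhancers. Synthetic introns don't help, and such constructs need the native ones supplied, for instance as PCR fragments at 2–6 ng/µL each.

That failure requires the introns to be missing. Your unbroken genomic segment contains all four, so there is nothing to add and no reason to delay.

1. Inject as drafted, with marker at 2.5 ng/µL.
2. Establish several transmitting lines.
3. Book imaging for their first adults, and photograph the gonad in at least ten, since arrays are mosaic.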